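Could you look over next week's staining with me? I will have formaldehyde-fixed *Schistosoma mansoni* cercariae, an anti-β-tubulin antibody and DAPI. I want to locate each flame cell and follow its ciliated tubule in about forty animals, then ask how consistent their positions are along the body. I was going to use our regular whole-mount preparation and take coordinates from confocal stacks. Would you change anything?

The regular preparation, with a short Proteinase K digestion, suits this project. I would drop that treatment if you needed to see cercarial nerves, because it impairs synapsin staining and often wipes out their tubulin signal. Your targets are flame cells and ciliated tubules, and those give robust, specific anti-β-tubulin labeling after digestion.

Here is how I would run it.

1. Fix the cercariae for 20–25 minutes in 4% formaldehyde.
2. Digest for 5 minutes with 2 µg/mL Proteinase K in PBS containing 0.5% SDS and 0.3% Triton X-100.
3. Post-fix in 4% formaldehyde for 10 minutes.
4. Rinse, block, and stain with anti-β-tubulin, your normal secondary and DAPI.
5. Scan the full thickness of each larva, and express each flame cell's position as a fraction of body length so that you can compare animals of different sizes.

You may see few nerves or none. That costs you nothing here and helps the excretory structures stand out. Go ahead with the five-minute digestion.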